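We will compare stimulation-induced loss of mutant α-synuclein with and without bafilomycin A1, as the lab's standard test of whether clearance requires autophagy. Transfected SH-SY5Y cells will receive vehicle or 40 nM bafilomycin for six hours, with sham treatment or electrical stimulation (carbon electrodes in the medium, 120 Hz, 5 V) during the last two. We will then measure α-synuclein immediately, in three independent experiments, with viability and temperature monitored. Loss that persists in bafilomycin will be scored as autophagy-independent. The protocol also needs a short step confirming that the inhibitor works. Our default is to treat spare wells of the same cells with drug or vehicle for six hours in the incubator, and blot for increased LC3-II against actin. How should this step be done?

Let's start with what this step has to support. If α-synuclein still falls in bafilomycin, we call the loss autophagy-independent, so the lysosomes must stay blocked during the two hours of stimulation. The spare wells would tell us that the stock is active and that 40 nM works in these cells. Does that carry over to a well with live electrodes in it?

Heating and cell death are already monitored, so I'm less concerned about those. But five volts across electrodes in medium can drive electrochemistry, depending on the waveform, producing local pH shifts and reactive species. Bafilomycin is a chemically sensitive, hydrophobic macrolide present at a tiny concentration, and carbon can adsorb such compounds too. A millilitre holds only about 25 nanograms, so very little would have to react or stick.

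In our favour, the cells get four hours of pretreatment, and the drug binds the proton pump tightly, so inhibition might outlast any loss from the medium. Still, we don't know that it holds for two hours under stimulation, which could itself alter lysosomal behaviour. If the block weakened only in stimulated wells, we'd see precisely the result we plan to score as autophagy-independent, and the incubator control would look perfect.

Could we just blot LC3-II from the stimulated wells, then? That's closer, but four hours of accumulation would already be there before the current started. It could remain above vehicle even after degradation resumed, and stimulation might increase LC3-II formation as well. We need something that reports the state of the lysosomes at the time. Acidity does that, since an acidotropic dye such as LysoTracker should stay dim while the pump is blocked and brighten if it recovers.

So I'd replace the spare-well blot with a check in the stimulation set-up itself. Run vehicle and bafilomycin, each with sham and stimulation, using the same electrodes, medium volume and timing. Add LysoTracker briefly as stimulation ends, without washing out or replenishing the drug, and image at fixed settings. Stimulated vehicle cells should retain bright puncta, while stimulated bafilomycin cells should be as dim as their sham counterparts. Score persistent α-synuclein loss as autophagy-independent only if that suppression holds.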